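A treatment can wreck a specimen and still spare the one small thing that your detector recognises. Take antibodies against the lipid 9-O-acetyl-GD3. You would expect nothing from them on a protein blot, yet leukaemia extracts give many bands. Proteins probably carry similar sugar tips, which come through the procedure intact.

Or take the protein sheets that support tissues. Digest them with collagenase, and surely collagen IV will fade from the mass spectrum. In fact it stays prominent, probably thanks to resistant end domains. In both cases, judging by the whole makes us too pessimistic about the part.

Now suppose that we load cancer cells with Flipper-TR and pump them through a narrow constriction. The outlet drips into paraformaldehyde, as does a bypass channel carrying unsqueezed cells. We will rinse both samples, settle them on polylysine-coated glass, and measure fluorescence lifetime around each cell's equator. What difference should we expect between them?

Once again, a destructive step stands between the event and its measurement, and we must ask what the detector actually requires. The fixative is our blotting or digestion. Local lipid packing is our sugar tip or end domain. Assume that it vanishes with life, and you will predict no difference and discard a workable method. Admittedly, packing is an arrangement of mobile molecules, so those examples can only suggest that we look.

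As it happens, lifetime differences can survive when cells are stained alive and fixed while perturbed. Crosslinked proteins may be responsible, but that is untested. Expect the squeezed cells to read higher, perhaps by half a nanosecond, though that size comes from a single line. Fix within about a minute, in 4% paraformaldehyde for 15 minutes. Treat an isotonic sample and one swollen in half-strength saline identically, and confirm that the swollen cells read higher before interpreting your channels.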